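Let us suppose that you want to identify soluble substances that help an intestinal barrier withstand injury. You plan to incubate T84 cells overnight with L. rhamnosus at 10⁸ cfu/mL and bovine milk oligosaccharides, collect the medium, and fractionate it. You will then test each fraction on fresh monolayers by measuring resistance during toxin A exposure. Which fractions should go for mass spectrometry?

Before choosing fractions, make sure that your source culture protects. This pair works best at a starting 10⁵ cfu/mL, where it and the epithelium produce an unidentified protective activity. Above 10⁷ the culture no longer protects, so you could spend months fractionating the wrong medium. Test the combination against toxin, without antibiotics, at tenfold inocula from 10⁴ to 10⁸. Keep acidic cultures in the running, because protective ones reach about pH 5 and neutralizing their medium weakens its activity. Collect at the best confirmed inoculum, verify that the medium protects fresh monolayers, and submit the fractions that retain that protection.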